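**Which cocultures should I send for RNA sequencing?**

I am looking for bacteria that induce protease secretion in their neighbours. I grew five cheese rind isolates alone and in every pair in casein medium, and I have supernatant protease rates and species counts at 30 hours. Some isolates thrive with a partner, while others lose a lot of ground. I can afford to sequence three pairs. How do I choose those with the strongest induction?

**Best answer:** Your shortlist depends on what each pair would produce without induction, so calibrate that first. Avoid ranking against monoculture activity per cell times coculture count. Enzyme activity can level off with density, and an outcompeted isolate may still deliver its full amount. You could spend your budget sequencing ordinary competition.

Grow all five separately, including the vigorous ones, to final densities covering every count you recorded. Keep the casein level and 30-hour harvest unchanged, and check that supernatant rates add when mixed, allowing for dilution. For each isolate, fit rate = un/(K + n), with density n, ceiling u and half-saturation density K. Compare a line through the origin, since the evidence for plateaus comes from a narrow set of starch degraders.

For each pair, add the two fitted rates at its coculture counts. Rank pairs by observed activity minus this prediction, carrying through fitting and counting errors. Put the simple sum of the two monoculture rates alongside, because it may predict just as well.

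Sequence pairs whose excess clearly exceeds its uncertainty. They remain candidates, since a poor calibration also produces an excess.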